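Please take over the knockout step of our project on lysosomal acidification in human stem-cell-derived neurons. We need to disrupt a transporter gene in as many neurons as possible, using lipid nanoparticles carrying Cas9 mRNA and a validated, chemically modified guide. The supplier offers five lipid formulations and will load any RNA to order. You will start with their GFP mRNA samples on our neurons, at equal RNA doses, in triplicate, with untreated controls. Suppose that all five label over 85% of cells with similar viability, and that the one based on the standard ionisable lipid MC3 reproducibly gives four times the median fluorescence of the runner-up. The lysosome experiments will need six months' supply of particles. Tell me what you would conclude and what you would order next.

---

Let's ask what four times the fluorescence buys us. All five formulations already reach over 85% of cells, so MC3 mainly makes more protein per cell. Knockout stops improving once both alleles are disrupted, and a dimmer formulation might get there too. Cas9 mRNA is also about five times longer than GFP mRNA and must travel with a guide, so the ranking could change. That alone would call for a quick editing check.

But what else comes with being brightest? Equal RNA doses and similar viability make dosing and selective death poor explanations. More likely, MC3 particles are taken up more or escape endosomes better. Escape involves disturbing endosomal membranes, and ionisable lipids are weak bases that collect in acidic compartments. So we may be selecting for the strongest disturbance of the very system you want to measure, and neurons can remain viable with poorly acidified lysosomes.

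Would that fade while we wait for the transporter to turn over? It might, but I know MC3 to be slowly degraded compared with lipids designed for rapid breakdown, and neurons cannot dilute it by dividing. Would a control guide in the same particles cover us? It would subtract a simple shift in pH. However, if the lipid makes lysosomes leaky, it could hide the transporter's contribution, or create a dependence that healthy neurons lack. Both arms would carry the problem, so comparing them would not expose it. This is only a risk, but a credible one on which to stake six months.

I am confident that MC3 delivers GFP best, and I would conclude no more than that. I would order small batches of all five formulations with Cas9 mRNA, loaded with either your guide or a non-targeting one, and titrate for editing. At the intended assay time, I would compare ratiometric lysosomal pH in the non-targeting cultures with untreated neurons. The bulk order then goes to whichever formulation and dose edits the most neurons while leaving that baseline intact.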